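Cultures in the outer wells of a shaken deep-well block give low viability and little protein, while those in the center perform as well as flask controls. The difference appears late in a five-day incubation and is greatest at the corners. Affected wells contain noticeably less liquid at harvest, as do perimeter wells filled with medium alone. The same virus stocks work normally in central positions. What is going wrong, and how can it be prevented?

The outer wells are evaporating. Loss from wells containing only medium shows that the cause is physical, and the corners suffer most because they are the most exposed. As water leaves, salts and nutrients concentrate until the rising osmolality damages the cells, which is why the trouble appears late.

Start by humidifying the incubator to about 80%. If it has no humidity control, secure a wide tray of sterile water inside, provided the shaker tolerates moisture, or clamp the block in a loosely vented box lined with wet towels. Keep it away from the direct draft of the fan.

Next, improve the closure. Porous films pass a lot of water vapor and can lift at the edges, so apply them to a dry rim with a roller and check the corners. A clamped sandwich lid designed for low evaporation, such as the Duetz type, is better for regular five-day runs. Avoid airtight seals, which starve the cells of oxygen.

For the next important experiment, also fill the perimeter with sterile water or medium and grow cultures only in the interior. That leaves 60 wells in a 96-well block. In a 24-well block it leaves just eight, so vented 50 mL culture tubes may be more practical. Harvesting on day three or four also helps if expression has peaked by then. Resist simply increasing the culture volume, since that reduces aeration.

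You can test the fix without using virus. Shake a block of medium for five days, then compare corner, edge and center volumes, aiming for less than about 10% loss and little difference between positions. Weighing the block daily is a handy running check, although it hides local losses. If the edges still dry, replace the measured loss with sterile water around days two and four, since medium would add more solutes. Return to using the whole block once the same control performs equally in the corners and center.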